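Dear student,

Seeing a polymer soften at an unexpectedly low temperature, you might assume that it had received too little crosslinker. With diaminopropane and acetoacetate-bearing polymers, it may have received too much. Linkers attached at only one end probably fold into rings, wasting sites that could have joined chains.

Yeast engineered to destroy a chosen protein can mislead in the same way. Leftover protein suggests a shortage of the receptor that delivers it for destruction, yet abundant receptor can leave more, possibly by binding target and machinery separately. Both systems do best on a moderate supply.

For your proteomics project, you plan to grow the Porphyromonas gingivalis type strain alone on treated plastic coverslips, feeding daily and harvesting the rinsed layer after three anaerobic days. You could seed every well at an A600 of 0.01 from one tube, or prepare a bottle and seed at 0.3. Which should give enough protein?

Your options differ thirtyfold in supply, and the larger may lie well beyond the point of best return. For linker or receptor, read bacteria, and for the working product, read the layer left after rinsing. The bottle could give you less protein while persuading you that you needed still more cells.

I don't suggest a common mechanism. Why dense P. gingivalis inocula can form poor biofilms, or none, is unknown, and the trend has not been quantified. But 0.01 establishes well despite feeding, so use the tube. Multiply your final volume by 0.01 and divide by the washed stock's A600 to find how much to add. Replace three-quarters of the medium daily, and if growth is good but attachment poor, make 0.003 your next trial.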